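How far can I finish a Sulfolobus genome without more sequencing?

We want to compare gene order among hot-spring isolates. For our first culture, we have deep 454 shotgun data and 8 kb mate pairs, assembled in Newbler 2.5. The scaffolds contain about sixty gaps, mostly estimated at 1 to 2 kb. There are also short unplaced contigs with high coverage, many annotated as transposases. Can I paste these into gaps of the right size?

They may well belong there, but pasting would duplicate overlaps, which can reach hundreds of bases in Newbler. Requiring end-to-end overlaps also fails. A repeat contig combines reads from several loci and often ends in the flank of just one, so at its other loci the true alignment stops before the tip. Steps 2 and 4 therefore matter most.

1. Run BLASTN with the 1,000 bases bordering each side of each gap against all contigs, on both strands. Begin with identity above 95% and E-value below 1e-10, judged only on the aligned part. These cutoffs have not been optimised.

2. Keep properly oriented hits that reach into the gap, even if the repeat's tip is unaligned. Depth divided by single-copy depth gives approximate copy number. There is no established maximum tip length, so look at each alignment. A tip matching another gap's flank is good support.

3. Search again from each added contig until the sides meet, letting repeats serve several gaps.

4. Align the path, remove the repeat's disagreeing tips, and retain the unique flank there. Only then build the consensus, using each overlap once. An untrimmed tip would plant DNA from elsewhere in your join.

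5. Where the flanks join with or without the element, test the insertion first. Target-site duplications can produce a false direct join that mapping misses.

6. Check the added length against the mate-pair estimate. If it is one repeat short, join two copies with 50 Ns and seek correctly spaced spanning pairs, which show a tandem exists somewhere. If it is too long, seek clipped reads indicating a strain with an empty site.

7. Preserve similar alternative contigs with partial depth as strain variants. Assigning them to strains takes more data.

8. Remap the pairs, revisit joins below about fivefold depth, and polish repeat interiors using long-insert pairs anchored in unique DNA.

This cannot recover unsequenced regions, and you should expect to need PCR for long arrays of short repeats and any repeated ribosomal operons.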